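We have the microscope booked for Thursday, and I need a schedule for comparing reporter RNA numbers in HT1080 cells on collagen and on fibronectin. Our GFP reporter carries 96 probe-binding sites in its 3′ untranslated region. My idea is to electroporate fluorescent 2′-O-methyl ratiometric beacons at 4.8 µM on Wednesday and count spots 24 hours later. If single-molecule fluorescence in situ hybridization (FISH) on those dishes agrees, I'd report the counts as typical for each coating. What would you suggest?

Move the loading to Thursday and cut the dose. In the HT1080 reporter you describe, beacons at 1.6–4.8 µM raise both mRNA and GFP at 24 hours, and your dose is at the top of that range. FISH on the loaded dishes would count the same raised RNA pool, so agreement could not show that the numbers are typical.

Put 0.8 µM beacon in the electroporation mixture, with identical pulse settings for both groups. In this line, 0.4–0.8 µM detects transcripts as well as higher doses and leaves expression at 24 hours without noticeable change. Going lower loses more transcripts.

Count between 30 minutes and 5 hours after loading, at the same delay for both coatings. At 0.8 µM, expect these cells to be missing about a quarter of the FISH spots at 5 hours, and more than half by the next day. Describe your values as detected transcripts.

I wouldn't keep 4.8 µM and simply image sooner, because it isn't clear whether early counts escape the rise. Load 0.8 µM at nine on Thursday and finish imaging by two.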